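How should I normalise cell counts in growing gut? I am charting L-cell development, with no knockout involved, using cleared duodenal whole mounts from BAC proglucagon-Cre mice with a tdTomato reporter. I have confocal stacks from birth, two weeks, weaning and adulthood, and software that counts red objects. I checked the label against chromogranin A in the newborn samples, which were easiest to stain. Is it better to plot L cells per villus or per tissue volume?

Fix the numerator first. This Cre also labels hormone-negative mesenchymal cells in villus cores. They are essentially undetectable at birth and form clusters by about weaning, so your newborn check would miss them and your curve would count their arrival as L-cell growth.

At every age, stain for GLP-1, vimentin and α-smooth muscle actin, using sections if antibodies penetrate poorly. Segment epithelium and lamina propria separately, and score both across many villi. Red, GLP-1-negative spindles or strands in the core that carry either mesenchymal marker go in the stromal tally. Do not filter on vimentin alone, because a minority of real L cells have it.

For each mouse, calculate specificity as red GLP-1 cells over all red cells, and coverage as red GLP-1 cells over all GLP-1 cells. Then plot GLP-1-positive epithelial cells per thousand epithelial nuclei, with the fraction of red-cored villi alongside.

Avoid concluding that L cells turn into stroma. That origin is unproven, and brief Cre expression in mesenchymal precursors would look the same.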